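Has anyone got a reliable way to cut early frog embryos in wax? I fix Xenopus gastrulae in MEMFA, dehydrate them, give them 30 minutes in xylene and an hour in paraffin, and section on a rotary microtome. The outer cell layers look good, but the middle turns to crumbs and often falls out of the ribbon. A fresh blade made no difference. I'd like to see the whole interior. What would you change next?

Increase the xylene step to 12–16 hours. Crumbs make most people think of overhardening and cut the time further, but for yolk-rich early embryos, overnight clearing is reported to give better sections. One possible reason is that dense yolk exchanges solvents slowly. Any alcohol still in the middle would keep paraffin out, leaving that region unsupported at the blade.

Fix for at least an hour in MEMFA and hold in 70% ethanol for 24 hours. Follow with absolute ethanol and then absolute isopropanol, for an hour apiece. Put the embryos into pure xylene in the evening; room temperature is a sensible default. Next morning, give them one hour in paraffin at 65°C, embed, and take 8–10 μm sections.

If the centre still falls out, look for incomplete dehydration, clearing or infiltration before blaming excess xylene. The timing comes from practical experience and is not a proven optimum. You can test it by dividing one batch, changing only the clearing time, and scoring the fraction of intact sections per embryo. Don't assume it carries over to older, yolk-poor tissue.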